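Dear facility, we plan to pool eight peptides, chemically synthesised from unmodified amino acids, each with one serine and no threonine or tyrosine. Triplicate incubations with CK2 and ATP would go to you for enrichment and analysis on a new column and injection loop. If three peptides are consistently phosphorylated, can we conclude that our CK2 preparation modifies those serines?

Yes, and localisation is no worry with only one plausible acceptor per peptide. Crediting a treatment with whatever is found afterwards does assume that nothing else could supply it. Bacterially expressed substrates can break that assumption, giving sporadic phosphosites without added kinase, possibly from the host, contaminating enzymes or carryover. Laboratories differ on this, so check any such substrate against replicated ATP-only reactions, processed identically.

Your peptides, however, have never been in a cell or a lysate, and unused hardware holds no earlier samples. The enzyme preparation is the only source of kinase activity. Send the three reactions as planned, and report the serines found phosphorylated in all three as targets of that preparation.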